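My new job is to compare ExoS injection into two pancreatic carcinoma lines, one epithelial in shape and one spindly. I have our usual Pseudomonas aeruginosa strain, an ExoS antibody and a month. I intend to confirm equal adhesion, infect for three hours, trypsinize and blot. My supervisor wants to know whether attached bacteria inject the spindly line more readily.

Equal adhesion won't be enough. The rat lines MTC and MTLn3 bind about equally but differ several-fold in uptake and protected ExoS, so I should check uptake in my pair. Internal bacteria might supply the extra protein, or host Rho/ROCK activity might raise uptake and injection independently. Neither explanation is established.

Two-color staining is a workable way to count. I'll infect chamber slides, matching the blot's medium, dose and time as a precaution. I'll label external bacteria with anti-lipopolysaccharide, fix, permeabilize and label all bacteria in a second color. In unpermeabilized controls, every labeled bacterium should show both. Across several infections, I'll score about 150 cells per condition, counting second-color-only bacteria as internal.

If the line with the stronger band consistently holds more, even at low counts, the blot is ambiguous, and dividing by uptake won't rescue it. Similar counts wouldn't prove injection either. I'll claim injection only if both lines essentially lack internal bacteria and match in binding and viability. Otherwise my supervisor gets the counts and protected, cell-associated ExoS, with the route left open.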